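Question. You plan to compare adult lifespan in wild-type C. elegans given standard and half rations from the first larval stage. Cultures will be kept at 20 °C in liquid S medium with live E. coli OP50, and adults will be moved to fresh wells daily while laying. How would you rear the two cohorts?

Model answer. Offspring could confuse the survival counts, but daily transfers remove them.

The design also cuts food during growth, when a diet already poor in one essential can fail despite supplying fuel. Fibroblasts given less glucose, for example, reportedly make less labelled lipid from a galactose tracer, probably for want of energy and building blocks. For a mere halving to stop development, however, the diet must start near its limit. Heat-killed E. coli can, probably because heating destroys nutrients, so halving it risks the larval arrest called dauer.

These bacteria are alive, and larvae tolerate far greater dilution of live food, reportedly about thirtyfold. I would therefore divide synchronised larvae directly between the rations at equal density, rear them as usual, and score survival from adulthood.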